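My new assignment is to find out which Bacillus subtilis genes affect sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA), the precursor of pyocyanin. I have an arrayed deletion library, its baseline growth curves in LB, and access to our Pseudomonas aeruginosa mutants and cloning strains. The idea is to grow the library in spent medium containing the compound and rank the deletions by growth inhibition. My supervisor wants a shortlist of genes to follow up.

Most people would start with supernatant from a P. aeruginosa phzS mutant, since PhzS converts 5MPCA to pyocyanin. However, overnight LB cultures of such mutants can contain almost no 5MPCA, so I could end up ranking responses to unrelated secretions. The evidence covers one strain background and other labs report mixed results, so I will measure what my source makes.

1. I will express phzA-G, phzM and phzS frameshifted at nucleotide 998 constitutively from a low- to medium-copy plasmid in E. coli K-12. This choice matters most. Leaving phzS out altogether is untested. I will sequence the plasmid and retransform a fresh host.
2. I will make matched controls carrying the empty vector, phzA-G alone and the intact pathway.
3. All strains will shake overnight in LB at 30 °C. Yield drops without selection, so I will keep the antibiotic if the library tolerates it, and equalize carryover.
4. I will spin at 7,000 × g for five minutes and filter at 0.22 µm.
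5. An aliquot mixed 1:1 with methanol goes for positive-mode LC-MS. I will search within 10 ppm of m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. Only the producer should show 5MPCA, and redness alone is insufficient evidence.
6. Just before dosing, every filtrate gets dithiothreitol to 5 mM, because reduction increases activity. First I will titrate it and test it alone on our parent strain.
7. I will run twofold dilutions from undiluted filtrate, expecting to need half strength or more. Equally diluted controls will account for depleted nutrients. The plates need good aeration, since activity disappears without oxygen.

Then I can screen at a partly inhibitory dose and score each deletion against its growth in control filtrate. The shortlist will describe sensitivity to 5MPCA together with pyorubin, its spontaneous red derivatives.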